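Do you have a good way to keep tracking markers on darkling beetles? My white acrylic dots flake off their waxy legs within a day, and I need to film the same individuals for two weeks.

I'd remove the wax from each spot and switch to an oil-based paint marker or model enamel. Water-based acrylic grips wax poorly, so the preparation matters as much as the paint.

- Hold the beetle in soft foam and rub each site with a microbrush barely damp with 70 percent ethanol. Keep the patch small, since the wax limits water loss.
- Once it's dry, dull it with a few light strokes of 1,000 to 2,000 grit paper.
- Apply a thin dot about 0.5 to 1 mm across with a pin, because thick blobs chip off. Avoid joints and surfaces that rub against the body.
- Keep the legs apart until the paint is touch dry, then leave the beetle in a bare, ventilated tub for a few hours.

If that still flakes, put down a speck of cyanoacrylate gel, let it cure and paint over it. For species with a heavy wax bloom, try a dot of epoxy coloured with titanium dioxide, though regrowing wax may lift anything eventually. Test the options on spare beetles for three days, checking that they walk normally.

Sand and other beetles scour marks off, so house them singly on paper with a shelter. Expect some touching up over two weeks, and photograph the original dots so that replacements go in the same places. Check them the day before each session, and put an identity mark on the elytra too.

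If nothing lasts, DeepLabCut or SLEAP can track the joints without markers, and black legs show up well against a pale floor under diffuse light.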